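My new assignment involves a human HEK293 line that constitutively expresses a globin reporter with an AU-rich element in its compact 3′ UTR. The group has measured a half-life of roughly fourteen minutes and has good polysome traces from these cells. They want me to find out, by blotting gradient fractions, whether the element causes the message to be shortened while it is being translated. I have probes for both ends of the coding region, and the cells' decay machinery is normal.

I should block transcription for about fourteen minutes, one half-life, and only then arrest the ribosomes. With arrest alone, freshly made globin RNA would keep the intact band dominant, and I might overlook the intermediates. Letting the existing pool age costs about half that band during the wait, but makes fragments a larger part of what remains.

My starting recipe is actinomycin D at 5 µg/mL, followed after that interval by emetine at 100 µg/mL in the same medium. Ten minutes later I will lyse, run a 15–40% sucrose gradient and use each probe separately. Truncated polysomal RNA with only 3′ signal would point to degradation trailing the ribosomes.

The schedule comes from fly cells, with limited qualitative support, so I must check that it transfers. I will run seven-minute and emetine-only versions too, and choose the highest fragment proportion that still gives enough signal. I will also compare absorbance traces with and without actinomycin D. Whatever I see can locate intermediates, but cannot tell me their normal abundance.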